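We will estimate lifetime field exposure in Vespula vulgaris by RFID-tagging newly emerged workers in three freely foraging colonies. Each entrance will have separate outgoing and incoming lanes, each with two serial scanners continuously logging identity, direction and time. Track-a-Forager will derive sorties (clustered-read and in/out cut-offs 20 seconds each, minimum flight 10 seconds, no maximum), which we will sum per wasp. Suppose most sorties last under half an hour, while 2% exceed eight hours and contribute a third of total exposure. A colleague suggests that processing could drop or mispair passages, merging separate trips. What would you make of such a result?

Let's try building a false eight-hour sortie. To merge two trips, we must lose both a return and the next departure. The 20-second cut-offs might occasionally swallow a very quick turnaround, but joining two ordinary trips gives us about an hour at most. Eight hours requires roughly sixteen or more trips joined consecutively, which is implausible with separate lanes and paired scanners unless the equipment stops recording.

Night offers an easier route, since losing the evening return and morning exit would turn a night indoors into an absence. But if we assume roughly 5% of passages are independently lost, both go missing on only 0.25% of nights, and an even smaller share of sorties. That falls far short of 2%. Meanwhile, a wasp caught out by darkness, cold or rain can shelter and return the next day.

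We should therefore read the long sorties as mostly real absences, probably overnight stays, and keep them in the total. A quick look for stray raw reads within those intervals, and for scanner outages, would address the colleague's concern. They count as field exposure, though not necessarily active foraging, and imposing an eight-hour maximum would discard about a third of it.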